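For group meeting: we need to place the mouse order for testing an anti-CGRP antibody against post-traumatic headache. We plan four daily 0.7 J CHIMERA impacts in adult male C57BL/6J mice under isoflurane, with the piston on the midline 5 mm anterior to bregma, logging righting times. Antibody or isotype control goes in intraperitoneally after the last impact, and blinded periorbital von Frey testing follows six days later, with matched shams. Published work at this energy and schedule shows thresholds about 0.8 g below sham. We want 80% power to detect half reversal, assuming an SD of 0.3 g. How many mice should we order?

Half reversal of a 0.8 g deficit is 0.4 g, which against an SD of 0.3 g gives a standardized effect of about 1.33. For a two-sided comparison at 5%, we need ten mice per group. Injury and sham, each with antibody or isotype, make forty. That holds only if our experiment produces the same kind of deficit as the published one.

The dosing interval seems fine, since an antibody should persist for six days and can reach the meninges and trigeminal ganglion without crossing the blood-brain barrier. Treating after the fourth impact might miss some early sensitization, but we are already allowing for a partial effect. Repeated isoflurane is covered by matched shams, and using males limits our conclusion without upsetting the calculation.

The piston position is harder to accept. In an adult mouse, 5 mm anterior to bregma is around the front of the olfactory bulbs, near the frontonasal junction and roughly between the eyes. The usual CHIMERA impact lands on the top of the skull, around bregma. We would be striking the very region we later probe with filaments, four times, over thin bone. Bruising, fracture or damage to local trigeminal branches could lower thresholds without any headache-like process, and the changed lever arm would alter head motion too. Matching energy and schedule therefore doesn't entitle us to borrow the 0.8 g.

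Our controls wouldn't expose this, because shams receive no blow and righting times say nothing about facial tenderness. Even a positive result would be ambiguous, as blocking CGRP might also ease local injury pain. More animals cannot resolve that. We can't be certain the face would be damaged, but the risk is substantial and costs nothing to reduce.

Let's move the impact to the midline over bregma, confirming the position against the published method before we start, and order 44 mice, eleven per group, to allow for losses. With that correction, we can be reasonably confident in the number.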